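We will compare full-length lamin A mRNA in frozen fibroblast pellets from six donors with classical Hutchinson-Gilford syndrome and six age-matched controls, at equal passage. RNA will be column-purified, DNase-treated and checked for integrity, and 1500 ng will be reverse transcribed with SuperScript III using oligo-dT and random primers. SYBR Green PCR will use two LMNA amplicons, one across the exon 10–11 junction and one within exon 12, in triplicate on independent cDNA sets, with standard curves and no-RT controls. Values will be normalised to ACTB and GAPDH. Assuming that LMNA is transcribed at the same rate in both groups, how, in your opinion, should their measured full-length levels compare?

Classical Hutchinson-Gilford syndrome arises from a heterozygous LMNA c.1824C>T change that activates a cryptic splice donor within exon 11. Use of that donor removes the last 150 nucleotides of the exon, producing progerin mRNA. This transcript remains in frame and retains exon 10, the start of exon 11 and exon 12.

Do the proposed amplicons distinguish it from full-length lamin A? An ordinary short amplicon across the exon 10–11 junction lies upstream of the deletion, and the exon 12 amplicon lies downstream. Both exclude lamin C, but both count lamin A and progerin together.

With equal transcription, and assuming similar transcript stability and lamin C splicing, I would expect the measured levels to be about the same in patients and controls. True full-length mRNA should nevertheless be lower in patients, because some transcripts from the mutant allele are diverted to progerin. The loss should be less than half, since the normal allele is unaffected and the cryptic site is used only part of the time. Standard curves, no-RT controls and agreement between the two amplicons would not reveal this hidden reduction.

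I recommend placing one primer within the deleted 150 nucleotides, or across the normal exon 11–12 junction, and adding a progerin-specific assay across the abnormal junction. The existing amplicons can be kept, provided they are reported as lamin A plus progerin.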